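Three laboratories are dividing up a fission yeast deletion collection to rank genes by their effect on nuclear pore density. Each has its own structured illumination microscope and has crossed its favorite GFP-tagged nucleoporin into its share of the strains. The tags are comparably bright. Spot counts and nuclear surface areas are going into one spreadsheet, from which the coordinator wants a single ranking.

Approximate measured density as D = P × M × E, where P is true density, M the marker's effect and E the experiment's effect. Ranking D therefore partly ranks markers and sessions. Neither brightness nor subcomplex predicts M, so each marker needs its own replicated baseline.

A stage-matched wild type with the identical tag, imaged alongside, shares M and E. Hence D/mean(D_control) ≈ P/P_control. Include that control in every experiment and rank the replicated ratios.

Cancellation assumes the deletion leaves detection unchanged, so check leading hits with a second marker against its own control.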